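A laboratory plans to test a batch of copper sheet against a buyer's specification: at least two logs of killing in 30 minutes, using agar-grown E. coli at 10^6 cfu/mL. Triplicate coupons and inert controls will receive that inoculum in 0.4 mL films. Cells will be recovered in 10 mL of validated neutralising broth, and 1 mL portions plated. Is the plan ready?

Continued killing after recovery is the familiar worry, but the validated neutraliser deals with it. Less obviously, the plan applies a light load to a source that may renew its agent. Keeping loads low for fear of exhausting such a source can sacrifice measuring range for nothing. On copper, E. coli can show similar log reductions from 10^5 to 10^9 cfu/mL, perhaps owing to replenished ions, though reports are mixed and anyone raising the inoculum should verify it.

That matters only if the answer requires another density or a wider range. Here the buyer fixes the density, and the threshold is easily counted. If controls retain 400,000 cells, a two-log kill leaves 4,000, or 400 per mL of recovery broth, and even blank plates establish a pass.

The plan is ready. Count with the usual tenfold dilutions, calculate log10(control count / copper count), and accept the batch if it reaches 2.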